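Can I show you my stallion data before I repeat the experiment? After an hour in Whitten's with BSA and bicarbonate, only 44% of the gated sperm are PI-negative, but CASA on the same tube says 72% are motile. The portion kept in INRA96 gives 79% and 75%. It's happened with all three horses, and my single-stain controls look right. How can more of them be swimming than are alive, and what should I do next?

Most likely the instruments are counting different populations. Live, motile sperm agglutinate head to head in capacitating medium, so your singlet gate becomes enriched for dead cells. That can explain your whole gap, and it inflates total acrosome reaction too. In INRA96 they stay separate.

Reopen your files and look for PI-negative events among the excluded aggregates, and for lower sperm counts than in INRA96. Each clump counts as one event, so a few can hide many sperm.

The quickest test needs just one horse. Measure motility before staining and in the stained tube just after acquisition, then examine a drop under fluorescence. If motility holds and you see PI-negative clumps, switch to staining and fixing before dispersal, which would damage live membranes:

1. Stain a million sperm in 1 ml DPBS with 1 µl LIVE/DEAD Fixable Red for 30 minutes in the dark.
2. Fix in 2% paraformaldehyde, then wash in calcium- and magnesium-free DPBS with 2 mg/ml BSA.
3. Resuspend in 200 µl of 1% Triton X-100 for ten minutes, wash, and run in Accumax.

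Viability should now be near or above motility. Should they still disagree, count 200 unfixed PI-stained cells by microscopy, including those in clumps, as your reference.

If motility has instead fallen to about 44%, fix the handling. Stain in their own warm medium without spinning, add PI for five minutes and run immediately. Plot PI against time and check pH, since bicarbonate medium turns alkaline in air. If motility holds without clumps, check whether your gate counts dim cells as dead, and replay the CASA videos for missed immotile cells or drifting ones called motile.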